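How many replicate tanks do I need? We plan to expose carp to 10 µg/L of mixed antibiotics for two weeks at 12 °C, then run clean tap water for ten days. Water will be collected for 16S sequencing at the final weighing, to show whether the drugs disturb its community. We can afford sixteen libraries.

**Best answer:** Settle the date first, because you have a gap between cause and measurement, and differences can disappear in such gaps. Low oxygen suppresses interferon production by natural killer cells in mixed blood cultures at day three, yet the difference reverses by day seven, probably because the controls divide and lose output.

Your gap is the washout, which probably flushes away drugs and suspended bacteria alike. Even a well-replicated experiment could wrongly suggest that nothing happened.

Water can resemble controls within a week, although skin remains altered, and low doses may need both weeks to show clearly. Use four tanks per group, since three cannot give a permutation p below 0.1, though four won't guarantee power. Sequence all eight on the last exposure day and again at weighing. Call each date's water disturbed only if it diverges from that day's controls.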